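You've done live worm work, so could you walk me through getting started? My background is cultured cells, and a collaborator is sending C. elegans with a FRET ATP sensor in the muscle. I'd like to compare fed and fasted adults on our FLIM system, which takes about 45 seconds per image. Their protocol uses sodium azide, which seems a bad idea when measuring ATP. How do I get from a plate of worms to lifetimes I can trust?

I'd immobilize them without drugs, using polystyrene nanobeads on stiff agarose. You're right that azide depletes ATP, and levamisole is also risky because it contracts muscle.

- Grow worms at 20°C on NGM plates with OP50 bacteria. Pick L4s, recognizable by a pale crescent at midbody, for adults the next day.
- Wash them three times in M9 buffer and split between seeded and unseeded plates. Six hours is a reasonable first fast.
- Put about five worms in 0.5 to 1 µL of 0.1 µm beads (2.5% suspension) on a pad of 10% agarose in M9, and add a coverslip. Image within 15 minutes, alternating groups, since mounted worms are fasting too.
- Image the same muscle region at constant temperature and low power. Collect the 45 seconds as short frames so you can discard any with movement. If most move, use less liquid, or try a microfluidic trap or cold 30% Pluronic F127, which gels on warming. Adults crawl in the gel alone, so press the coverslip onto 30 µm spacer beads to flatten them to about half their width. Results vary between labs, so check stillness in both groups.
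- Pool donor photons per muscle region, avoiding the autofluorescent gut. Aim for 10 to 15 worms per group on each of three days, with one value per worm.

Ask your collaborator now for donor-only and ATP-insensitive sensor strains to reveal effects such as pH shifts, plus unlabeled worms for background. Keep the azide as a positive control: with an ATeam-type sensor, 10 to 20 mM should lengthen the donor lifetime as ATP falls.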